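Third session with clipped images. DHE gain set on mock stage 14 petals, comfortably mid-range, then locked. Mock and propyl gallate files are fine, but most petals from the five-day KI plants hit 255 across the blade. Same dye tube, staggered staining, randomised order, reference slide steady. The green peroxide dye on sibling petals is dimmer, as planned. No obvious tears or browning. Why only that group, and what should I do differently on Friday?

The KI petals most likely have more superoxide, taking DHE beyond the range you set on mocks. Peroxide seems to hold superoxide in check, so days of iodide can lower one and raise the other in mature petals. That fits the dimmer green dye, and your controls make staining order or instrument drift unlikely. The effect varies between tissues and may depend on dosing, so confirm it with unclipped images.

On Friday, set the DHE exposure on spare KI petals, keeping the green dye's set on mocks. Lower the laser power or gain until the brightest reach about 70% of full scale, then lock that for every group. Use 12 or 16 bit acquisition so the dim propyl gallate petals remain measurable, though extra bits alone won't prevent clipping. If one setting can't cover everything, image each petal at two fixed settings, lower first. The clipped files give only a lower bound, so keep them out of your averages.

Two other causes deserve a quick check. Iodide could make cells leakier to DHE without visible damage, so test siblings with Evans blue. It could also induce autofluorescence, so image unstained KI petals and keep the emission window around 570 to 620 nm. If you find injury, lower the dose or shorten the treatment.

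If both checks are clean, report both dyes relative to mock, since any KI phenotype could reflect less peroxide, more superoxide or both. Red DHE fluorescence isn't specific enough to prove superoxide alone, so stain some siblings with NBT and see whether a scavenger such as Tiron suppresses the increase.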